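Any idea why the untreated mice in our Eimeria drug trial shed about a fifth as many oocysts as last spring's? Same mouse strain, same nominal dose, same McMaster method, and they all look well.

My first suspect is an aged inoculum. Oocysts lose infectivity in storage while still looking normal, so the same nominal dose delivers fewer live parasites. In order, I'd check these:

1. The stock may be old or poorly sporulated. Check its harvest date and recount, including only intact, sporulated oocysts. If it's more than a few months old, passage it through mice, sporulate in aerated 2 to 2.5% potassium dichromate at room temperature, and store at 4°C without freezing.
2. Collection may have missed the peak, which is sharp enough for one day to matter. Compare sampling days, and use complete 24-hour collections across patency.
3. The mice may be less susceptible. Compare age, sex, supplier and diet, and rule out drug carryover or earlier Eimeria exposure, which immunizes strongly. Screen feces before infecting.
4. Recovery may have slipped despite the same method. Check the flotation solution's specific gravity (about 1.20 for saturated salt) and count a spiked sample.

Start with the records and spike, which take an afternoon. The deciding test is old versus freshly passaged stock in three or four mice each. If both shed poorly, obtain new stock and titrate the dose.

The current trial may still be usable against its own controls if they're all consistently infected, though you should report the lighter infection.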